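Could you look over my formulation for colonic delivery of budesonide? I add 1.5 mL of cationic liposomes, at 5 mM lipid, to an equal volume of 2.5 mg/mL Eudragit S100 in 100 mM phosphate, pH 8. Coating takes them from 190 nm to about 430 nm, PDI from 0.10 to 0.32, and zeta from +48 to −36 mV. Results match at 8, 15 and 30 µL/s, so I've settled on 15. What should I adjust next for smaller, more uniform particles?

Reopen the rate question first. Addition time equals volume divided by rate, so your fastest run still took 50 seconds. All three probably let coated, negative liposomes adhere to fresh positive ones, which excess polymer alone won't prevent. Rapid delivery should reverse their charges almost together.

1. Keep your solutions, and continue adding liposomes to polymer. Stir at 1000 rpm on ice during addition and for 30 minutes in total.
2. Prepare replicates at 15 µL/s, at 250 µL/s (six seconds) and with one swift push of the syringe.
3. Select the condition that consistently comes closest to your uncoated size and PDI. Zeta confirms adsorption but won't rank these batches. Rule out rate only if even the quickest addition gains nothing.
4. If aggregation continues, separately try faster stirring, more dilute liposomes, and both lower and higher S100 concentrations. Too little polymer causes clumping, while a benefit above 2.5 mg/mL is unestablished.
5. Inspect your choice by electron microscopy, since a low PDI can hide clusters.

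Evidence on rate is limited and the optimum is unknown, so let your replicates decide.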